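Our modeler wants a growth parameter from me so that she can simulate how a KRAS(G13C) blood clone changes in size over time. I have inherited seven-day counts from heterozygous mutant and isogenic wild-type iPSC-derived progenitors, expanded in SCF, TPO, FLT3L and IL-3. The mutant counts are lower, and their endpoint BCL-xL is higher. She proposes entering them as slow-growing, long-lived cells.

I cannot give her one number, because the advantage can switch sides. IL-3 leaves these mutants behind wild type, while SCF plus FLT3L favors their cycling and survival. Nor does BCL-xL justify "long-lived," since the cells already lost went unmeasured.

Reports from elsewhere conflict, so I will test our lines from equal inputs in SCF plus FLT3L, that pair plus IL-3, and the full cocktail. She will get a mutant-to-wild-type yield ratio for each medium, with separate EdU and Annexin V/7-AAD measurements. Applying any of them in vivo will require retesting.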